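How often do I assume a loss without measuring it? I've been reading about the detergent Empigen, which supposedly leaves only direct or crosslinked contacts between proteins and RNA. One complex clamps around RNA so firmly that it survives, and even an indirectly attached member brings the RNA down with it.

Then there are rat eyes, dissected fresh to protect the drug being measured. Brief formalin fixation makes their layers easier to separate and, for unexplained reasons, can lose little drug from pigmented eyes. In both cases, more survives the treatment than people expect.

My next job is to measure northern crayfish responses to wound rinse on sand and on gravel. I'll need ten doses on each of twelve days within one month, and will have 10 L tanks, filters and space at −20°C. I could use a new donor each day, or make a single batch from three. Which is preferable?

The first option is another detour around a supposedly destructive step, and signals often come through such steps. Freezing is my detergent or formalin, and alarm activity is what I fear losing. That fear would cost nine extra animals and entangle donor with day.

The reading gives me no mechanism, and none is known for this cue. Still, the rinse can remain active after roughly a month frozen, even at one donor per 10 L of working solution. Labs have had conflicting results, so my choice needs checking.

I'll make the single batch, pooling 100 mL per donor and immediately freezing 20 mL portions. Each morning's portion will be diluted tenfold and used within 3.5 hours, at 20 mL per tank. I'll confirm that it slows animals more than water before committing, and repeat those controls to the end.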